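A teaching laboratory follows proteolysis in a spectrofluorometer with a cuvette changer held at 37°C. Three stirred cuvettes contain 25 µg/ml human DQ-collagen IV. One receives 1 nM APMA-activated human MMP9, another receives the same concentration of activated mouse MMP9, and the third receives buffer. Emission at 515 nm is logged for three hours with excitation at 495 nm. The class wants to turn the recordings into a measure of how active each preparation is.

Cleavage relieves dye quenching, so at a fixed substrate concentration the initial slope is approximately

m = b + g × k × f × E.

Here b is the blank slope, g is fluorescence per cleavage, E is enzyme concentration, f is its active fraction, and k is the cleavage rate per active enzyme on that substrate. Rearranging gives

(m − b) / E = g × k × f.

Treating this as a measure of preparation quality assumes that k is appreciable for both enzymes. On human collagen IV, however, active mouse MMP9 reportedly gives no detectable cleavage at 1 nM. Expect the human cuvette to brighten and the mouse cuvette to match the buffer. A small k is then indistinguishable from a small f.

The comparison therefore needs a substrate that both enzymes cut. Refill with 25 µg/ml DQ-gelatin, begin at 0.25 nM human or 1 nM mouse enzyme, and record for 30 minutes. Verify by dilution that m − b is proportional to E, then compare (m − b) / E.

The collagen negative has little documentation and no stated detection limit, so check it against the class recordings, and do not assume that k is exactly zero.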